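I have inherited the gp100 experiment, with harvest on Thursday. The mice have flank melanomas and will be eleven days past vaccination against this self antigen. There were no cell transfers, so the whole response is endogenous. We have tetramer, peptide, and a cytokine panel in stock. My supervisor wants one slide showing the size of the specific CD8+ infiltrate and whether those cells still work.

My instinct is to divide IFN-γ producers by tetramer binders, but that assumes the tetramer sees everyone. These freshly primed cells may bind it too poorly to register and still answer a large peptide dose. I could end up calling an impaired population more than fully functional.

So I'll bleed, perfuse, and split both blood and tumor. One portion gets tetramer unstimulated. The other gets five hours with 1 µg/mL peptide, with brefeldin A for the last four. I must keep CD3-dim and CD8-dim cells.

After background subtraction, I'll show both frequencies and divide tetramer by IFN-γ. A ratio under one in tumor, with blood around one, would point to missed cells.

Whether they work needs its own panel. I'll titrate peptide tenfold, normalize to each sample's top-dose plateau, and compare IFN-γ brightness, TNF-α, and CD107a among responders, including spleen as a reference. Digested spleen and surface TCR staining will help explain any gap.

The evidence for this pattern is thin, so our mice must settle its direction and size. Neither count gets labeled "total."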